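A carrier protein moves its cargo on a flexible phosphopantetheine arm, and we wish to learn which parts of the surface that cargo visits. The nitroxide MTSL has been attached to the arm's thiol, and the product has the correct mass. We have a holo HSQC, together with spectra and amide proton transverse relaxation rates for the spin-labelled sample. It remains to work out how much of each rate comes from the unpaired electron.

Obtain the baseline by reducing this same sample with ascorbate. The reason follows from what each measurement contains.

With the radical present, R₂(para) = R₂(intrinsic) + Γ₂. Subtracting a reference therefore gives Γ₂ + [R₂(intrinsic) − R₂(reference)]. The bracket can be assumed to vanish only when both forms share their conformations and motions.

Intensities also require matching populations. If a reference peak represents a fraction p of the molecules, then at equal linewidth the measured ratio is I(para)/[pI(dia)], which is 1/p times the true ratio.

The acetylated analogue ATSL can violate both conditions by restricting the arm in two long-lived states of identical mass. The most informative peaks then split. With p near one half, ratios roughly double and distances are overestimated. Reduction adds only one hydrogen atom, so it is much less likely to alter the arm.

Accordingly, complete the paramagnetic measurements, then incubate with fivefold excess ascorbic acid for two hours at 25 °C. Verify the pH and that peak recovery has levelled off, remeasure, and calculate Γ₂ = R₂(para) − R₂(reduced). Because experience with this effect is limited, compare any reference with holo and reject it if peaks are doubled.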